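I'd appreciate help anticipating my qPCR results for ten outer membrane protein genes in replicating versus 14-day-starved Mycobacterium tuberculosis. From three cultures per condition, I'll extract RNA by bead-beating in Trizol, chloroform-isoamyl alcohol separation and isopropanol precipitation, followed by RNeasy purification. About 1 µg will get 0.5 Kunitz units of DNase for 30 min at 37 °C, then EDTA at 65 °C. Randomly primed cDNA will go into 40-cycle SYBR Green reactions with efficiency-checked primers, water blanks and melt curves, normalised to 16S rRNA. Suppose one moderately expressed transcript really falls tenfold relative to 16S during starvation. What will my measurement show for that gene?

A tenfold fall should shift the target's 16S-normalised threshold by about 3.3 cycles. If a much smaller shift appeared despite clean controls, the likeliest hidden cause would be genomic DNA. It gives the same melt peak as cDNA, is absent from water blanks, and would put a floor under the target while barely affecting abundant 16S.

Its likely size can be estimated roughly. One microgram of RNA represents around 10⁸ cells. If Trizol and RNeasy leave a few percent of their DNA, and DNase removes 99% of that, some tens of thousands of gene copies remain. A moderately expressed transcript should still yield hundreds of thousands to millions of cDNA copies after a tenfold fall. DNA would have to rival that amount to compress the result to about fivefold, which would require poor phase separation or ineffective digestion. The stated DNase dose is reasonable for already purified RNA.

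Starvation may also lower ribosome content, but the stated change is already relative to 16S, so this does not distort it.

The measurement should therefore show about 0.1 times the replicating level, a ΔΔCt near +3.3. A reaction without reverse transcriptase, running at least five cycles later than each starved sample, would confirm that DNA is negligible.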